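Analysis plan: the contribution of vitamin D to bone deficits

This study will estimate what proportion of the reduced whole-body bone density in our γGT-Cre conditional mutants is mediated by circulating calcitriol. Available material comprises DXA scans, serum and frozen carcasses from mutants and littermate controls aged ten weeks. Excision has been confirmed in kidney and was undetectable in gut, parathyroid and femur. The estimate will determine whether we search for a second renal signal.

Before modelling, we will test lumbosacral spine for excision in several mutants and score every carcass for tail curvature and radiographic vertebral wedging or fusion. A negative femur cannot clear the spine with this driver, and a local vertebral effect would enter the unmediated remainder, imitating a second renal signal. Because the precedent is slim, our own findings will govern the analysis. If spinal excision or excess malformation appears, femoral density will become the mediation outcome, and whole-body density will be reported as potentially confounded. Otherwise, the original outcome will stand.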